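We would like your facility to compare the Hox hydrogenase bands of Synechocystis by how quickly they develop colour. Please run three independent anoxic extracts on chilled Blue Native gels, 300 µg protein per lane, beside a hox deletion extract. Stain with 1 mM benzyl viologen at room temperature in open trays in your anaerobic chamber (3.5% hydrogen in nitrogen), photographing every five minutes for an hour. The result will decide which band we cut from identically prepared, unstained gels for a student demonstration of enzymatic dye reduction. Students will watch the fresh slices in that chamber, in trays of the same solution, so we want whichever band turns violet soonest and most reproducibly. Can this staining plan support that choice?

A band that suits your demonstration should turn violet early in all three extracts and be absent from the deletion lane. What matters is whether a band could do that in our test and then disappoint as a fresh slice.

The first concern is whether 3.5% hydrogen can drive the reaction. Near neutral pH, it gives a potential of roughly −370 mV, close to the benzyl viologen midpoint of about −360 mV, so enough dye can be reduced to give visible colour. Open trays allow hydrogen to be replenished, and the deletion extract will reveal colour that does not depend on Hox.

The fastest band need not contain the most active form of the enzyme. It might simply hold more protein, reactivate sooner or stand out better against the Coomassie blue, and hydrogen supply might compress the differences between strong bands. These effects would undermine a comparison of specific activities. However, your students will see identically prepared material in the same solution and atmosphere, so each effect is a legitimate part of the performance you are choosing for.

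Cutting could change that performance, since reduced viologen is soluble and can escape from the gel. Yet a slice a few millimetres wide still exchanges dye and gas largely through its two faces, as the intact gel does, so I would not expect the cut edges to reverse a clear ranking. Diffusion over the first several minutes should blur a band by only about a millimetre, and the early photographs will record its position for cutting. Using unstained gels also means that the slices start without any violet product.

Finally, photographs five minutes apart could leave two bands tied, but you could then take the more consistent one, or either if they are equally reliable.

Yes, this plan can support your choice. We should run it as written and select the Hox-dependent band that colours earliest and most consistently across the three extracts.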